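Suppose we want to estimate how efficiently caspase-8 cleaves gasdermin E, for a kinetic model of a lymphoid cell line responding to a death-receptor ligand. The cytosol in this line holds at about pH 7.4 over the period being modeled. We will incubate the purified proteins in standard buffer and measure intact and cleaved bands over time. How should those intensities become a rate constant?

Let S be the intact substrate concentration and E the active enzyme concentration. Assume that E stays constant and S is well below the Michaelis constant. Then dS/dt = −kES, where k is the catalytic efficiency in the chosen buffer.

Integration gives the fraction cleaved, f = 1 − exp(−kEt). Assuming that band signal is proportional to molar amount, f equals the cleaved signal divided by the cleaved plus intact signals. It follows that k = −ln(1 − f)/(Et).

Nothing in this calculation removes the influence of pH, so k applies at the pH where it was measured. That matters when cells acidify, because caspase-8 cuts gasdermin E markedly better at pH 6.5 and a neutral measurement would understate the rate there. The cells in this model remain at pH 7.4, however, so standard buffer supplies the relevant value, even if it is small.

Run the time course at pH 7.4 with an enzyme-free control, plot −ln(1 − f) against time, and divide the slope by E. Enter that value in the model as the efficiency at pH 7.4.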